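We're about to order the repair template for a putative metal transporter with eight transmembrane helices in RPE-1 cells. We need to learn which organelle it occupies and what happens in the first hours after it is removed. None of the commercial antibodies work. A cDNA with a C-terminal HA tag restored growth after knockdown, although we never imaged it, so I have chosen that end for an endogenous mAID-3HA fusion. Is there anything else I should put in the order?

Add a second template that omits mAID but keeps 3HA, the arms, the linker and the untranslated region. Edit the same parental stock with the same guide. That line will identify the organelle, while the degron line provides rapid removal.

Your rescue shows that an HA-tagged protein supplies enough activity. It cannot show that a cassette of roughly 11 kDa will travel properly. Most of the larger fusion might stall in the Golgi or endoplasmic reticulum in perfectly healthy cells. Support for this concern is limited, and size is not the proven cause, but your two lines will show whether they disagree.

1. Co-stain untreated clones of both lines for those two compartments and for likely destinations, covering different cell-cycle stages.
2. Compare the proportion of HA signal in each compartment, and compare band patterns on one blot.
3. Where they conflict, provisionally trust 3HA alone, then verify it by fractionation and mass spectrometry of unedited cells.
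4. Deplete with the degron line, even if it is misplaced, once you have shown normal untreated behavior, efficient loss and rescue by your cDNA.
5. Check the phenotype against your knockdown, and include untreated degron cells and auxin-treated parents in metal measurements.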